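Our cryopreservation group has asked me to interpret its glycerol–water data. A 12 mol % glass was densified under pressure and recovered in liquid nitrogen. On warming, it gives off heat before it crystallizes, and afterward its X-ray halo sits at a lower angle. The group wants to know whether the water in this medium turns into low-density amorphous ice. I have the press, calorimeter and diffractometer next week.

Resemblance to water cannot answer this. A glycerol-dominated glass could expand and release heat merely because it becomes mobile enough to relax. Composition will not decide it either, since polyamorphism is thought to fade somewhere around 10–15 mol % glycerol. I chiefly need to learn whether the dense glass keeps a lower glass transition of its own.

1. I will prepare a series bracketing our medium, from pure water to a concentrated reference.

2. To expose the dense state's transition, I will warm to 175 K at 1.9 GPa, decompress at 140 K to 0.15 GPa, and quench, confirming that the samples remain amorphous.

3. I will heat each just past its first exotherm, stopping before crystallization. After 30 minutes near 128 K to bring out any weak low-density transition, I will cool and rescan.

4. I will magnify and overlay the scans. A lower glass transition before the exotherm and a different one on rescanning support polyamorphism. One large transition common to both scans, like the concentrated reference's, points to relaxation. I must not judge from the rescan alone, because a polyamorphic sample can also have a large step there.

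5. I will vary the heating rate q over 10–50 K/min and fit ln q = constant − E/(R·Tg), with Tg the onset temperature and R the gas constant. As rough guides, an activation energy E of 20–40 kJ/mol is water-like, while 60–90 kJ/mol suggests solute domination.

6. I will record diffraction about every 2 K. A jump with coexisting halos supports a transition, and drift over about 10 K favors relaxation. Since wide halos can hide coexistence, the calorimetry has to concur.

Published findings are mixed, and values for salt solutions may not transfer, so I will check the temperatures against my own series. If relaxation wins, I will tell the group that the glass relaxes continuously toward its ambient-pressure structure and should not be called low-density amorphous ice.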